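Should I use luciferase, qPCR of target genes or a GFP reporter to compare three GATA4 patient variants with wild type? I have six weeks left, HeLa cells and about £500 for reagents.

I'd use a dual luciferase assay. It is quantitative enough to show partial loss of function and fits your time and budget. Many cardiac targets are poorly inducible in HeLa, which makes qPCR a gamble, while GFP usually has a narrower range and needs flow cytometry for good numbers.

Borrow an NPPA (ANF) or NPPB (BNP) promoter reporter, TK-Renilla and tagged wild-type GATA4 this week. If the variants still need making, order primers now and allow two weeks, including sequencing the whole inserts. Reserve about half your money for detection reagent, and check that half volumes work to stretch it.

In 24-well plates, start with 200 ng reporter, 10 to 20 ng Renilla and a wild-type titration of 10, 30, 100 and 200 ng, keeping total DNA constant with empty vector. Read at 24 hours. Choose a dose on the rising part of the curve, since excess protein can saturate the response and let a mildly impaired variant catch up. If even 10 ng gives full activation, lower the dose or try reading earlier.

Then compare empty vector, wild type and the variants in triplicate on three separate days, ideally including a known impaired variant such as G296S. Treat each day as one replicate. Blot for the tag at the same dose and time to distinguish low expression from low activity, and watch the raw Renilla, since GATA4 can affect control promoters too. This should leave week six for repeats.

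If activation is below about threefold, add NKX2-5 or TBX5, which cooperate with GATA4 on NPPA. That is also the next experiment if a variant looks normal, because some mainly disrupt partner binding. I'd choose qPCR only if cardiac cells became available, and GFP only if you had a cytometer but no luminometer.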